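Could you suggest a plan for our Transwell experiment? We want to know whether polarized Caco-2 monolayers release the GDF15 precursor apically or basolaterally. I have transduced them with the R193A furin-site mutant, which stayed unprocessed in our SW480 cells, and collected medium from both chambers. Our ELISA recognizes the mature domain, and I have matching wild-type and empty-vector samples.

Most people would count all ELISA signal above empty vector as precursor. However, proteases differ between lines, and R193A still yields mature-sized protein in Caco-2, possibly through an untested motif at residues 209–212. Your ELISA could count both forms.

Scan the whole precursor for backup sites, meaning two arginines separated by two residues. Then immunoblot reduced medium from both chambers for all three constructs, alongside SW480 medium. Measure precursor (35–40 kDa) and mature (12–15 kDa) bands, and compare mature/(mature + precursor) between mutant and wild type. Report ELISA values as precursor only where mature protein is negligible.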